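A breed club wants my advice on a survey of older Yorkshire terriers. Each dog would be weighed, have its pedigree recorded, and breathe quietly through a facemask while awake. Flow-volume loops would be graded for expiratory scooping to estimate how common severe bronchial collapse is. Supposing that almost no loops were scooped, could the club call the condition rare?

I notice that all the evidence would be drawn against quantity expelled, with duration left out. On a graph like that, something can go on for ages and occupy a sliver of the page, provided that it shifts very little.

Here the sliver would hold the sign of disease. A severely affected dog can get rid of most of its breath at once, then spend roughly three quarters of expiration on the remainder, without ever making a scoop. The survey would count it as normal, underestimate prevalence, and perhaps reassure breeders falsely. So I couldn't accept "rare".

I'll ask them to look for the slow tail on flow-time and volume-time plots, using five to ten steady breaths per dog. They should provisionally flag a dog if the median tail, below 25% of peak flow, fills more than 0.14 of expiration. They should also flag it if the area under remaining volume against time is 31% or less of tidal volume times expiratory time. These thresholds are untested for surveys and mild disease, so before quoting any prevalence, I want them checked against blinded bronchoscopy in the breed's coughing patients.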